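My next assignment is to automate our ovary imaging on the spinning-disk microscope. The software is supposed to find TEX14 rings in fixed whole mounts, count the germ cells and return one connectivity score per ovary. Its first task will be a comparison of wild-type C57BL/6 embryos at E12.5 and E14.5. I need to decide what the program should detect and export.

The standard pipeline would segment TEX14 and count the objects, but that drops about half of the RacGAP-positive rings at E12.5 and only about a tenth at E14.5. It would produce an upward trend that RacGAP does not show. A different microscope will not change which rings carry the protein, and a colocalization filter would impose the same loss.

So I need RacGAP, TEX14 and VASA channels, acquired at 0.5 µm intervals. I will detect each ring marker independently in three planes 10 µm apart, retain only objects between germ cells, and fix one threshold for partial TEX14 coverage. Matching the channels comes afterward. I will also check some images by eye, especially for faint RacGAP.

I cannot simply promote RacGAP to the connectivity score. Its extra rings may be new bridges or temporary midbodies, and it has not been shown to be the more accurate marker.

I will replace the single score with three columns: RacGAP rings per germ cell, TEX14 rings per germ cell, and the percentage of RacGAP rings with TEX14.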